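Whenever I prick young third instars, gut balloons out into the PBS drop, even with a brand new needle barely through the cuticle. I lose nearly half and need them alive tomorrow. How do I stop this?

Prick them under mineral oil instead of PBS. The larva is pressurized, and in PBS gut and fat body regularly push through even a tiny hole. Oil helps keep them inside.

1. Put 50 µL of mineral oil on a stack of about eight parafilm sheets.
2. Rinse and blot about ten larvae and move them into the oil. If you're infecting them, dip them in the bacterial suspension just before the oil.
3. Steady each one with a brush or against the side of open forceps, without squeezing.
4. Enter the side wall in abdominal segment 7 or 8, with the needle almost parallel to the body, and withdraw along the same line. A glancing puncture is less likely to catch gut.
5. Leave them in the oil on ice for ten minutes, which probably limits contractions while the wound starts to seal. Then lift them gently onto fresh food or an agar plate with stiff yeast paste and cover it. Keep it humid overnight, without standing liquid.

If gut still comes out, check that oil covers the puncture site, then check depth and needle width. A new needle can still be too thick, and hypodermics cut a slit, so try a fine tungsten needle, a 0.1 mm minutien pin or a pulled glass capillary. If that doesn't solve it, chill them until limp first, or shift the site a segment, since you may be directly over a gut loop.

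How many you'll save is uncertain, so do 15 your usual way and 15 in oil, and count protrusions after ten minutes and survivors tomorrow. Look for a dark spot after an hour to confirm that the pricks went through, and give your controls the same oil and chilling.

Discard any with gut showing, as they rarely recover. If you only need an epidermal wound, you can fall back on pinching with blunt forceps, which leaves the cuticle intact but usually gives no scab.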